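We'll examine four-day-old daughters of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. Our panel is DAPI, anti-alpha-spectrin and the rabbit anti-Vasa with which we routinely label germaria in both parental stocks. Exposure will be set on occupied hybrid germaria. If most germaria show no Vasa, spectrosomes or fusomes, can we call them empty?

Whenever a target comes in two forms, I ask whether the detector sees both, since a missed form passes for a missing cell. The DSHB rat monoclonal anti-Vasa fails here. It recognizes melanogaster but not simulans Vasa, and only the latter is detectable in these hybrids from the germarium through stage 3.

That error needs an antibody blind to one parent's protein. Yours labels germaria of both, so either allele's product would show, and the spectrin result would agree independently. Yes, call them empty. Substantial real depletion is expected in this cross. Report occupied germaria as a fraction of all those scored, naming the antibody and saying how you selected the ovaries.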